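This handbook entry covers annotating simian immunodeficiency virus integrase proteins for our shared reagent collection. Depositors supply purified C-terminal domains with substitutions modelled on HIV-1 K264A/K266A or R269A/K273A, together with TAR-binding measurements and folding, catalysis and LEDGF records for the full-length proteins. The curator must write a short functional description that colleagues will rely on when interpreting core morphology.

1. Assay INI1/SMARCB1 residues 183–304 beside TAR, below saturation in about 100 mM NaCl. In HIV-1, these substitutions impair both interactions similarly, which the deposited controls cannot reveal.
2. Divide background-corrected signals by those of the matching simian wild type, first confirming that it binds both partners. The HIV-1 evidence may not transfer.
3. Write "RNA-selective" only if RNA binding drops while INI1 binding stays within wild-type variation.
4. If both drop, write "impaired for RNA and INI1 binding", because such a mutant cannot trace abnormal cores to RNA alone.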